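Package a signalling protein in tiny disks of lipid and protein, add it to mouse blood stem cells, and you might put all the extra growth down to the signal. You would be overestimating it. Empty disks also expand the cultures, for unknown reasons, without detectably activating the cargo's pathway.

The means of delivery can have effects of its own, and a negative test of one mechanism doesn't make it inert.

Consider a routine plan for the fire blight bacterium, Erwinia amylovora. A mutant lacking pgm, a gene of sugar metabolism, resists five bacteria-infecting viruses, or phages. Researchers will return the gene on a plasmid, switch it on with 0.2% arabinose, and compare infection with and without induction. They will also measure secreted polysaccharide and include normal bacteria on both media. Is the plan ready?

Once again, only the treated group meets the delivery aid. The sugar arabinose stands where the disks stood, and the gene is the cargo. Anything the sugar repairs will be scored as the gene's success. Normal bacteria are susceptible anyway, so they give no warning.

The plan needs one more strain. Arabinose alone lets some phages infect this mutant, although metabolic maps show no obvious route and measured polysaccharide stays low. Perhaps a trace of surface receptor suffices. Test the mutant carrying an empty plasmid alongside the others, on both media, with dilutions of every phage. The gene earns credit only for infection beyond what that strain shows on arabinose.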